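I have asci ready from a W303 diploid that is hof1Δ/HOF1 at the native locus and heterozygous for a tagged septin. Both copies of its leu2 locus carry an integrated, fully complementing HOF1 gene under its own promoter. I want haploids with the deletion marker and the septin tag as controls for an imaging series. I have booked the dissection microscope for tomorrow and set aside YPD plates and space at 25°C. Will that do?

Yes, use your YPD plates at 25°C. Synthetic complete medium is needed when W303 spores have no functional Hof1, because those die on rich medium at a temperature where most would grow on synthetic glucose plates. Your diploid has working HOF1 at both leu2 loci, so every spore inherits a copy, including those with the native gene deleted. Dissect normally, score the deletion marker and septin tag once colonies have grown, and freeze several segregants that carry both.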